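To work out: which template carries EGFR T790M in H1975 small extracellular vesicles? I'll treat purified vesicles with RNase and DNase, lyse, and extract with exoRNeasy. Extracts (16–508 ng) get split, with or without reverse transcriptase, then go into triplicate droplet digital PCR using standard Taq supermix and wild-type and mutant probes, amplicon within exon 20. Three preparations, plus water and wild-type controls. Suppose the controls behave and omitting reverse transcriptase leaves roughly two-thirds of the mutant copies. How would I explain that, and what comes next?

A droplet lights up when Taq amplifies a template and cleaves the matching probe. Our amplicon lies within exon 20, so genomic DNA and cDNA look identical. With reverse transcriptase we count both, and without it we should count DNA alone.

Could RNA give that signal by itself? Primers and probes can bind RNA, but binding alone produces no amplification. Taq has weak reverse transcriptase activity, yet in ordinary magnesium buffer, after a hot start that damages RNA, it would need to perform about two-thirds as well as the dedicated enzyme. That is unlikely. If there were no DNA, we would expect omission to remove nearly all positive droplets.

Can DNA really survive our preparation? An RNA extraction depletes DNA without eliminating it, and a nanogram represents roughly 300 haploid genomes, so modest carryover is readily detected. Our DNase acted before lysis and would spare enclosed DNA. It could also spare some protein-bound DNA outside vesicles, which affects where we place the template but not its identity.

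The likeliest explanation is that DNA supplies about two-thirds of the detected mutant copies and RNA the remaining third, assuming matched inputs. Those are not necessarily the proportions in vesicles, because extraction favours RNA and reverse transcription is incomplete.

Next we treat the extracted material with DNase, DNase-free RNase or buffer. DNase should abolish the signal without reverse transcriptase, while RNase should remove only the increment gained with it. An exon-junction assay covering the mutation can confirm spliced mutant RNA. Finally, digesting vesicles with and without detergent, followed by a proper DNA extraction, will test whether a membrane protects that DNA.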